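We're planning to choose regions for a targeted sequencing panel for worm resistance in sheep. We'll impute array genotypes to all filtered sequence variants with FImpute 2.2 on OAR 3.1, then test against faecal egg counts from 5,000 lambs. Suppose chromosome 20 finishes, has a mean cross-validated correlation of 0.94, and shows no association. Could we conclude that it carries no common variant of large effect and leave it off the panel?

Best answer: You would be using an overall score to vouch for every part of a reconstruction. Missing detail is recovered unevenly, and tends to be worst where there is most diversity and least direct measurement. If those patches are small, they barely move the mean.

On chromosome 20, the patch to know about is the major histocompatibility complex, at about 25–28 Mb. It imputes poorly, probably because the markers cannot separate its many haplotypes. Genotype errors generally weaken associations, so you could discard an obvious immune candidate that was never properly tested.

Regions with dense sequence variants and sparse array markers need locating before the run. Count both in 1-Mb windows and compare them with each chromosome's median. Keep the chromosome 20 region in, with a flag. The similar trouble spot at 70–74 Mb on chromosome 10 can abort that entire chromosome in FImpute, so cut it from the reference, targets and map, and renumber the indices.

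Then run five-fold cross-validation, masking sequenced sheep of your breed to array density and withholding them from the reference. Plot the correlation by megabase. Your negative conclusion can apply, within your statistical power, to well-imputed windows. List those below about 0.7 as unresolved and any excluded block as untested, and keep both eligible for the panel.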